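Protease shaving is meant to show whether a protein sits on a bacterium's surface, since only exposed protein should be digested. Some engineered proteins make the envelope leaky, however, and internal protein disappears too. The usual anchored control can survive, possibly because it is harder to reach.

Gel filtration is meant to show whether two proteins travel together. If they bind through opposite charges, even modest salt weakens their grip while the column draws them apart, and real partners emerge separately. In both methods, the handling removes something that was there at the start.

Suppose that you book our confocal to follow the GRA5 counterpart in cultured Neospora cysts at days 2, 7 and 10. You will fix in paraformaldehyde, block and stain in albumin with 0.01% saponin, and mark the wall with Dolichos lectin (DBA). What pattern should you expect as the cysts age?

Your protocol also prolongs a treatment that can carry off the thing being measured, and weakly held material goes first. Saponin corresponds to the protease or the column, and the lectin to the reassuring control. You may therefore see an intact wall with a fading protein rim, and wrongly report movement inward. Unlike the protease test, which overstates exposure, this would understate the protein at the surface.

For Neospora this is a suspicion. In Toxoplasma, sensitivity changes with age, and continuous 0.01% saponin strips the GRA5 rim from about half of cysts by day 10. We advise adding coverslips given 0.01% saponin once for 10 minutes, with no detergent in any later buffer. If extraction is responsible, these should keep their rims. Shortening the treatment costs access, though, and leaves Toxoplasma walls unstained by DBA at days 1 to 3. At every age, pair the pulsed coverslip with one kept in saponin to show the wall.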